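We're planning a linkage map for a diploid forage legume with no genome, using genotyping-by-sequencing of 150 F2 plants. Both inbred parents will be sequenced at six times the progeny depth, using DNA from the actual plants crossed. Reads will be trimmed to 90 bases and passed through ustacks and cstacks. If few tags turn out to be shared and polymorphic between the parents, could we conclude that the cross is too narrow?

One would normally ask whether the sequenced parents represent the true ones, but you're using the very individuals.

Your count, however, requires each locus to survive a cross-sample merge in your two most heavily sequenced libraries. Anything lost there never gets examined for differences. Depth might itself be a liability, if errors make loci look repetitive, though that cause is only suspected.

Because cstacks can silently drop most shared tags, deep ones especially, a perfectly useful cross could look short of markers.

Before judging it, pool all samples' consensus sequences in one FASTQ file, with unique sample-bearing names and constant high qualities. Merge them using ustacks with `-m 1`, starting at `-M 1`, and keep tags present in half the plants. Then run all-against-all blastn and retain one tag per group with at least 98% identity. Otherwise, each parent's allele can become its own reference and appear monomorphic. Align with Bowtie 2, call with GATK at about eight reads per genotype, and count the segregating SNPs from those calls.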